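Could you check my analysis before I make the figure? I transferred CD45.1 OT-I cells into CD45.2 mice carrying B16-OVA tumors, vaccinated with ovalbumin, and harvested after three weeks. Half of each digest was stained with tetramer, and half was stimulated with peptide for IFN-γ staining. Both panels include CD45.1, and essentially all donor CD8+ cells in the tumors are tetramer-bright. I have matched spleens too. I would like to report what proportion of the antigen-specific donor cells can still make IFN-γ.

Your two frequencies come from parallel aliquots, one scored for receptor binding and the other for a response to peptide. Their ratio estimates a responding fraction as long as the binding assay finds nearly all the relevant cells.

That condition can fail in tumors soon after vaccination against a self antigen. There, cells with sparse or low-affinity receptors may escape tetramer staining while still making IFN-γ under strong stimulation. Your cells carry a high-affinity receptor for a foreign antigen and, decisively, CD45.1 shows independently that the tetramer finds essentially all of them. You can use the ordinary calculation.

1. Gate live, single CD8+ T cells in both aliquots. Leave room for cells that lower CD3 and CD8 during stimulation.
2. In the unstimulated aliquot, record CD45.1-positive, tetramer-positive events as a percentage of CD8+ T cells, subtracting staining background.
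3. In the stimulated aliquot, record CD45.1-positive, IFN-γ-positive events as a percentage of the same parent population, subtracting the no-peptide value.
4. Divide the second percentage by the first and multiply by 100, separately for each mouse. This is the percentage of specific donor cells that make IFN-γ.
5. Compare that answer with the IFN-γ-positive percentage read directly inside the stimulated donor gate. They should be close. If they differ, examine gating and cell loss during culture.
6. Repeat for spleen and plot the paired tissue values, treating each mouse as one replicate.

Label the axis as IFN-γ producers among donor OT-I cells, and give the peptide dose and stimulation time in the legend. Keep host cells out of the calculation, because the congenic marker validates detection only for the transferred population. It is also worth showing IFN-γ intensity among the responders, as a cell can cross the positive threshold while making little cytokine.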